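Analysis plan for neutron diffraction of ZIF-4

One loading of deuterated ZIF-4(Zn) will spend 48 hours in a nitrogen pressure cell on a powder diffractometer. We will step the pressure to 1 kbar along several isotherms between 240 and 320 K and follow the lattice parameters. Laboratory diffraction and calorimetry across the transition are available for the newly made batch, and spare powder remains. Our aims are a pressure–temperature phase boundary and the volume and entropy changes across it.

Patterns collected in a gas that enters the pores describe a solid that the gas may be lastingly altering. Hours of exposure, well short of published amorphization or recrystallization conditions, can displace the transition by tens of kelvin and leave around half the mass inactive, partly as a dense polymorph. Combining beamline volumes with our existing calorimetry could therefore mix two materials.

**Starting state.** We will record particle size and extract the fraction that never transforms from the laboratory patterns. Any claim about the empty framework will require a separate loading in a non-penetrating fluid.

**Exposure time.** Spare portions will spend 3, 10, 24 and 48 hours at working pressure, and longer if their subsequent ambient scans have not plateaued. Beamline patterns collected before the plateau time will be analyzed separately.

**Recovered sample.** This measurement has priority, and no datasets will be merged without it. We will locate the ambient transition anew by wide-range calorimetry, then refine phase fractions on both sides of it. The active share of total mass will be f = 1 − w(dense) − w(untransformed). We will tabulate ΔS(total) and ΔS(active) = ΔS(total)/f, marking the second as a lower bound if some inactive material cannot be quantified.

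**Boundary.** Only pressurized points will determine dT/dp. The recovered sample will supply the ambient reference, plotted but not fitted, because decompression probably changes its gas content.

**Consistency.** We will compare the slope with the specific volume change divided by ΔS(active). On equally exposed powder, we will also compare isobaric heats with isothermal calorimetric sweeps. These checks will be repeated before reuse, with shrinking heat and a steady slope read as a sign of accumulating inactive mass.

**Limits.** Our expectations rest on one framework and one gas, with gas retention inferred. We will not assume that pumping restores the sample.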